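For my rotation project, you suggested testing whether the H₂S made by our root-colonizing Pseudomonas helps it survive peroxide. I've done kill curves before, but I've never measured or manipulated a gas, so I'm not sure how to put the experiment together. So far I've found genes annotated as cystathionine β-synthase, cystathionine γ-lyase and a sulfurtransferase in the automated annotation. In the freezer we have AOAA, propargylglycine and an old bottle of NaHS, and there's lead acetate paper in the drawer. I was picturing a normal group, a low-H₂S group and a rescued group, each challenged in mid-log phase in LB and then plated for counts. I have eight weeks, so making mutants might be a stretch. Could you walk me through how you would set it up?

Your three groups work, but first check that you can actually lower H₂S. AOAA and propargylglycine hit other PLP enzymes, and neither directly blocks the sulfurtransferase. AOAA can even raise H₂S, probably by blocking the cysteine synthases CysK and CysM, which consume sulfide. These are easily misannotated as cystathionine β-synthase, so compare your sequence with both families.

Spend two weeks suspending lead acetate paper above capped cultures with generous headspace, including sterile LB. Keep untreated strips below saturation so that a rise would show. Try each inhibitor at 0.1, 0.5 and 2 mM, alone and together, taking propargylglycine up to 7.5 mM if needed, and choose a dose that reduces staining at matched OD without slowing growth. If AOAA darkens the paper, leave it out. If staining is faint, add 0.5 mM cysteine throughout. Replace the NaHS, since it oxidizes, and dissolve it just before use in a fume hood, away from acid.

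Next, find a peroxide dose that kills 90 to 99% in 30 minutes, trying 1 to 20 mM. Compare vehicle, inhibitor, inhibitor plus NaHS, and NaHS alone at OD 0.4, giving 0.2 mM NaHS for 15 minutes in capped tubes. Wash and match densities before challenge, because sulfide consumes peroxide and density affects killing. Sample at 0, 15, 30 and 60 minutes into catalase, then plate, repeating on three days.

Sensitization that NaHS reverses supports your hypothesis, provided NaHS helps inhibited cells more than controls. Washing could hide brief protection, so also try unwashed cells, checking peroxide loss in cell-free medium.

If the inhibitors fail, compare defined medium with and without cysteine, or attempt one deletion, which takes about a month in a cooperative Pseudomonas.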